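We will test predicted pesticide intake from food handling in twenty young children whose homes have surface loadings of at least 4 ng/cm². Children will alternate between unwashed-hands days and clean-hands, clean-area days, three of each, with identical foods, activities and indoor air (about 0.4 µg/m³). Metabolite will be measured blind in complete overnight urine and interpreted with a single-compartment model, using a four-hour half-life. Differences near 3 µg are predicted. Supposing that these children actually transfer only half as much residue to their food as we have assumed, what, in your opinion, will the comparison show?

The comparison rests on each child's difference between the two kinds of day. Inhaled pesticide yields the same metabolite, so could it mask that difference? A young child breathing roughly 8 m³ a day would inhale about 3 µg, which is comparable to the predicted effect. However, air and activities are matched, so this contribution appears in both conditions and subtracts out. Even a 20% daily fluctuation would be only about 0.6 µg, and averaging over sixty days per condition would reduce it to a small fraction of the signal. Carryover is also minor, since a four-hour half-life leaves under 2% of a dose after 24 hours.

Intake from handling is proportional to the residue transferred, and excretion in this model is proportional to intake. Halving the transfer therefore halves the difference, although the confidence interval will depend on how much each child varies from day to day.

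The comparison should show more metabolite after unwashed-hands days, with a difference near 1.5 µg, about half of that predicted.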